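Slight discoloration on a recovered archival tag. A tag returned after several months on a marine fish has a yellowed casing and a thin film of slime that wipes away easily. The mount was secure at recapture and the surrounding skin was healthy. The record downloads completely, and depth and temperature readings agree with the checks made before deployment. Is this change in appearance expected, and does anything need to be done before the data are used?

Yes, this is expected. Casings commonly yellow with seawater and light exposure, and the slime is ordinary biofilm. With a complete record, readings that match your checks and a healthy attachment site, the data are ready for normal processing.

Only the usual housekeeping remains:

- Back up the raw download before editing.
- Compare the tag clock with UTC, note any drift and trim the record to the time on the fish.
- Rinse the tag in fresh water and wipe it with a soft cloth, checking the battery if you plan to redeploy it.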